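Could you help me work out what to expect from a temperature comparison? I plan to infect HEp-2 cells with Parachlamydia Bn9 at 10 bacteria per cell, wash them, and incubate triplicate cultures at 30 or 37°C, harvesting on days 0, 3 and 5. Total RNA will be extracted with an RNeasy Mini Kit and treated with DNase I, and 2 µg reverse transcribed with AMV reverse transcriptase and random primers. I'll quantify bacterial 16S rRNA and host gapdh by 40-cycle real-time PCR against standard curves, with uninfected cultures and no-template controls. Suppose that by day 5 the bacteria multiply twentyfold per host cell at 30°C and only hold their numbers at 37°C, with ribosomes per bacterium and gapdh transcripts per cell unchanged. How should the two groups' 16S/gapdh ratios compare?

On day 5, the 16S/gapdh ratio should be about twenty times higher at 30°C than at 37°C. The groups should start at about the same value on day 0, with the 37°C ratio then staying roughly flat while the 30°C ratio rises. Day 3 will probably be intermediate, depending on when growth gets going.

The ratio measures bacterial rRNA per host transcript. Since ribosomes per bacterium and gapdh transcripts per cell are unchanged, it is proportional to bacteria per host cell. Differences in host cell number or RNA recovery largely cancel, because both targets are measured in the same cDNA. With amplification efficiency near 100%, twentyfold corresponds to a shift of about 4.3 cycles in 16S relative to gapdh.

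You might wonder whether genomic DNA that survives extraction could be counted as RNA, since your uninfected and no-template controls would not reveal it. To matter, it would have to rival the cDNA in abundance. A bacterium has only a few 16S gene copies against roughly hundreds to thousands of ribosomes, and the column and DNase together remove most of that DNA. Any remainder would also rise with bacterial number, just as the rRNA does. On the host side, gapdh transcripts run to roughly a thousand per cell, well above the copies of the gene and its pseudogenes even before digestion, and both groups receive the same treatment. Residual DNA is therefore far too small a contribution to alter this comparison.

Read both targets from their standard curves, calculate the ratio for each culture, and express it relative to the day 0 mean. Allowing for ordinary scatter among triplicates, expect day 5 values of about 20 at 30°C and about 1 at 37°C.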